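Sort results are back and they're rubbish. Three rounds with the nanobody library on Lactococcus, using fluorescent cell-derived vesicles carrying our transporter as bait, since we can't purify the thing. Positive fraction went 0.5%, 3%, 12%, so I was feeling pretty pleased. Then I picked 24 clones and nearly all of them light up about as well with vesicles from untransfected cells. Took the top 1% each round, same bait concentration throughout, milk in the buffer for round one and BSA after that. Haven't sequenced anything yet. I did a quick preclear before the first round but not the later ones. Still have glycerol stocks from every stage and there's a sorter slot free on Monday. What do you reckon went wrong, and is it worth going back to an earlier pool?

You've most likely enriched binders to ordinary vesicle components. Your transporter is a tiny fraction of the bait surface, and after one quick preclear nothing selected against the rest. Yes, go back, ideally to the round one output, which should still be diverse.

The other candidates are binders to the label, generally sticky or clumping clones, and transporter already present in untransfected cells. Check the host's expression, because that last one could mean your clones are real and you need knockout vesicles as the control. Otherwise, test a few clones with excess unlabelled control vesicles. Loss of signal suggests a shared vesicle component, while persistence points to the label or stickiness. BSA binders are unlikely with free BSA in the buffer.

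Before Monday, stain all the pools with target and control vesicles separately, including a strain displaying an irrelevant nanobody. If that strain lights up too, bacterial lectins may be binding vesicle glycans, which BSA won't block. Try 50 mM methyl-α-D-mannopyranoside as a competitor and keep it for the sort only if that background falls, since it may not suit Lactococcus. Start from whichever pool shows the clearest target preference, or round one if none does, since rare binders may be invisible. Retest and sequence any of the 24 that showed a preference, as you may already have a hit.

For the sort, regrow and induce at least ten times as many cells as the pool's diversity. Preincubate for 30 minutes with a tenfold or greater excess of unlabelled control vesicles and leave them in when you add bait. Better still, also include control vesicles in a second colour, at the same concentration as the bait. Gate on single cells, add a display tag stain if you can, and collect the top 0.5 to 1% that are target-bright and control-dark. Counterselect every round, swap colours between rounds, and only lower the bait once specificity appears.

Judge progress by the ratio of target to control staining. If that hasn't moved after two rounds, confirm that the transporter is abundant on the vesicles and correctly oriented, then restart from the naive library, ideally alternating bait from two host cell lines.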